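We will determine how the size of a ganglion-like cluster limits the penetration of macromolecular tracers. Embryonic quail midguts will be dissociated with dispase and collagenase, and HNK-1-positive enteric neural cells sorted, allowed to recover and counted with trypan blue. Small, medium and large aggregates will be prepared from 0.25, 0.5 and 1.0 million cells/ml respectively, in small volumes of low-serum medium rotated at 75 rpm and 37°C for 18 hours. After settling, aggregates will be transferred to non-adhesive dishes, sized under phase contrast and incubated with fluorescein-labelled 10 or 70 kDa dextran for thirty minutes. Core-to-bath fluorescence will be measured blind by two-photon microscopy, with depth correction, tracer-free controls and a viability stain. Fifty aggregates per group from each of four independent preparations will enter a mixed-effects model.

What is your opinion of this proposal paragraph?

What I want to know first is where the extra cells go when the seeding concentration rises. The paragraph assumes that they make bigger aggregates, but they could equally make more aggregates or remain single and be discarded after settling. Even if aggregate number stayed fixed and every cell joined, four times as many cells would increase diameter only roughly 1.6-fold.

I doubt that even this range would appear. In rotating culture, size reflects a balance between adhesion and shear, and all three groups share the same cells, medium and speed. Enteric neural cells also tend to sort themselves, with more adhesive neurons inside and less adhesive precursors or glia outside, giving a surface that can discourage further growth and fusion. Higher concentration should speed early collisions, but by eighteen hours it may simply yield more spheres of similar size. Sizing them under phase contrast would reveal this without fixing it, and a flat result across groups could be misread as showing that size does not limit penetration.

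The other steps trouble me less. Enzymes can damage adhesion proteins, but dispase and collagenase are relatively gentle and recovery is allowed. Scattering could make large cores look falsely dim, which depth correction addresses. Tracer-free controls cover autofluorescence, and the viability stain identifies dead cells that admit dextran. Some tracer will enter acidic endosomes, where fluorescein dims, but over thirty minutes that should be minor beside the extracellular signal. Incomplete equilibration is part of the penetration being measured.

I would revise the paragraph in one respect, setting size by placing defined, widely spaced cell numbers in individual non-adhesive microwells and confirming that they form single aggregates of distinct diameters before adding tracer. The imaging can stay as proposed. I am fairly confident that varying concentration alone risks producing three heavily overlapping size groups, leaving the study with too little variation in the very property it sets out to test.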